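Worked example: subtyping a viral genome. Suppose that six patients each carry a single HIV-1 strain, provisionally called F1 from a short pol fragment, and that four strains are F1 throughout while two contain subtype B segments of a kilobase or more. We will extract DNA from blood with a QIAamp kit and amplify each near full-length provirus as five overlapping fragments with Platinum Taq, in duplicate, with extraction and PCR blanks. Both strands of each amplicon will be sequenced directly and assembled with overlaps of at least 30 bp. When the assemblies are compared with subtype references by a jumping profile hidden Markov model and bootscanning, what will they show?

Both analyses respond to which reference subtype each stretch of your consensus sequence most resembles, so consider what could put B-like sequence into a pure F1 genome. Taq can switch templates, but an F1/B chimera needs both subtypes in the tube. With one strain per patient, switching merely joins closely related copies. Direct sequencing also averages out sporadic chimeras and polymerase errors, unless template is very scarce, which disagreement between duplicates would reveal.

Contaminating B DNA could take over one amplicon and create a mosaic on assembly. That would tend to put breakpoints at fragment boundaries, and it would have to recur in duplicates while sparing the blanks, which is unlikely. Your short overlaps offer little check on their own, so compare breakpoints with amplicon ends. Without real recombination, you would see F1 throughout, with at most brief, weakly supported fluctuations in conserved regions. A kilobase contains ample distinguishing sites to stand clear of that noise.

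You should therefore find four genomes that are F1 throughout and two F1/B recombinants. The hidden Markov model and bootscanning should agree on the B segments, with breakpoints placed within intervals of roughly tens to a few hundred bases. Separate trees for those segments should group them with B, and the original pol calls will simply have sampled F1 portions of the two mosaics.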